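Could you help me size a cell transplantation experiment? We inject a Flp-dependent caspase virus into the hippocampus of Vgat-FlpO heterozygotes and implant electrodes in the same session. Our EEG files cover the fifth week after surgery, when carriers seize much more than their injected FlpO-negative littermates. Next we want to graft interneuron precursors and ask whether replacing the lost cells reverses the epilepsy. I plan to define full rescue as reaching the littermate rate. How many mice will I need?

Your sample size depends on how many seizures the ablation adds, and these files cannot tell you that. Operated Vgat-FlpO heterozygotes can seize with no ablation, sometimes about as often as mice ablated weeks earlier. A graft could undo the entire effect of cell loss and still miss your target. Evidence for this background is limited and its cause is unsettled, so measure it in your colony first.

1. Randomize carrier littermates to ablation or control treatment with identical surgery. This is the essential comparison. Keep noncarriers separate.

2. Caspase delivered at implantation allows no clean baseline, so switch to viral diphtheria toxin receptor and ablate later. Include receptor-plus-saline and reporter-plus-toxin carriers. If you keep caspase, you must have carriers given a control virus.

3. Let the mice recover for two weeks, then collect a week or more of continuous baseline video-EEG. Extend it for rare or clustered seizures. Even without clustering, a daily rate r goes undetected for T days with probability exp(−rT).

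4. Record through ablation and at least four further weeks. Analyze by week, because early clusters may give way to a lull and only a modest later excess.

5. Subtract the controls' mean change in frequency from the ablated group's mean change. Check that controls stay steady and whether baseline rate predicts response.

6. Power the graft experiment on the portion of that excess you hope to remove, d. For 80% power at a two-sided 5% level, start with roughly 16s²/d² mice per arm, where s is the standard deviation of the changes. Halving d quadruples the requirement.

Baseline seizures would mean you are treating an epilepsy that ablation at most worsened. Prolonged early seizures may also have lasting effects of their own. For now, report that your data cannot separate ablation from the line's susceptibility, whatever the histology shows.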